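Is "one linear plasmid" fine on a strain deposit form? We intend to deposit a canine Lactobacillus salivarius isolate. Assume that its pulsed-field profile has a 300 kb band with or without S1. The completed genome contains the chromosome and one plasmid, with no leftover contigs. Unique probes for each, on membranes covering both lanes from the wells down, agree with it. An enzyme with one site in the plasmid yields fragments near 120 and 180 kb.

**Best answer.** Yes. People get into trouble when they base that wording on the unchanged band alone. Circles sometimes band untreated, and S1 can bring a second, similarly sized plasmid out of the well to the same spot. Your membranes cover the wells and match a complete genome, which settles the number. Your digest settles the shape, since a circle cut once would have remained a single 300 kb piece. Write "one linear plasmid, approximately 300 kb" and send in the form.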